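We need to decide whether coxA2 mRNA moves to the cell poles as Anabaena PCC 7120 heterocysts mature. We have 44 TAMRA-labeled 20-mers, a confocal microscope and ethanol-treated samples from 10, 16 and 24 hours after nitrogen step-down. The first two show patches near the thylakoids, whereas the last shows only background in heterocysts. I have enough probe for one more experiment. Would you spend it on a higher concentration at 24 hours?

I would spend it on older cells. Your final sample falls where heterocysts can temporarily stop labeling, probably because the new envelope resists permeabilization. Extra probe is unlikely to solve that, but signal can return by about two days.

1. Collect at 16, 24, 36 and 48 hours, reserving unprobed material each time.
2. Fix with formaldehyde. Incubate in 70% ethanol for an hour on the bench, 3–5 hours at 4°C, and a final bench hour.
3. Excite at 561 nm, recording TAMRA at 565–580 nm and pigment at 660–700 nm.
4. Identify mature cells by thick envelopes and diminished pigment. Successful labeling does not make a cell a proheterocyst.
5. Score labeling frequency and polar enrichment by stage, against unprobed heterocysts of matching stage. Vegetative background corrections do not transfer to them.

Leave the 24-hour blank uninterpreted until you have a ribosomal RNA access control and a separate transcript assay. The onset and extent of recovery are unknown, so restrict your localization claim to the mature cells that label, and state what fraction they are.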